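Things that we call off are often only turned down, and abundance or a sensitive response can make the remainder count. Take a tetracycline-controlled switch from E. coli into Pseudomonas putida. It can run almost flat out with no inducer, possibly because repressor is short. Add inducer and little changes, because your negative control was already positive.

Or take software that plays your vowels back with their natural scatter supposedly removed. Much of the scatter can get through, probably owing to tracking and filtering errors. If you go on correcting your speech, an experimenter may wrongly decide that hearing has nothing to do with it. The mechanisms differ, but both conclusions rest on an unverified zero.

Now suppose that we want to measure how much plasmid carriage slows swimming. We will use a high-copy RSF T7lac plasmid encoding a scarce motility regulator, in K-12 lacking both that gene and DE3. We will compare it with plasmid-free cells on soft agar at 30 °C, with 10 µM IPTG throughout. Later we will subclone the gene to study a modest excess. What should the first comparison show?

You may expect only the cost of carrying DNA. But we have again assumed silence, where many faint sources could add up. Our plasmid corresponds to the uninduced switch, and swimming to the speaker's corrections. Any effect of the regulator would be booked as plasmid burden, and we would build a second vector that we might not need.

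Unlike the Pseudomonas switch, this one can still obey its inducer. A high-copy T7lac plasmid can give IPTG-adjustable expression above native levels without T7 polymerase. Host polymerase is a plausible explanation, though untested, and the evidence covers one regulator. So measure burden with empty vector. Then, before subcloning, give the existing construct 0, 3, 5, 10 and 15 µM IPTG, immunoblot beside wild type with an antibody against the regulator, and choose the dose that supplies your modest excess.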